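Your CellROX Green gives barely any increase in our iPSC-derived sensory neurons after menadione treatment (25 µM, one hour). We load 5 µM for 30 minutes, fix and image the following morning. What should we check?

My best bet is that the challenge is too mild for your medium. B-27 contains antioxidants that blunt the response, and the usual positive control is 100 µM menadione for an hour. Try 25, 50 and 100 µM from fresh DMSO stock in antioxidant-free medium, adding 5 µM CellROX for the final 30 minutes with menadione still present.

Next, check for signal loss overnight. CellROX Green tolerates formaldehyde, but should be imaged within 24 hours, and a weak response can fade sooner. Fix for 15 minutes, protect from light and image the same day.

Your baseline could also be high, because old dye and illumination both cause oxidation. If vehicle wells are bright, open a fresh vial and focus in transmitted light. Measure nuclei and somata, since the oxidized dye binds DNA and whole-field averages dilute the change.

One plate will separate these causes. Run vehicle and the three doses in both media, then image live, just after fixation and next morning at identical settings. Include wells pretreated for an hour with 1 to 5 mM neutralized N-acetylcysteine, which should reduce a real response.

If 100 µM still does nothing live, test the reagents on fibroblasts or HEK293 cells. If those respond, switch the neurons to live MitoSOX imaging at 0.5 to 1 µM.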